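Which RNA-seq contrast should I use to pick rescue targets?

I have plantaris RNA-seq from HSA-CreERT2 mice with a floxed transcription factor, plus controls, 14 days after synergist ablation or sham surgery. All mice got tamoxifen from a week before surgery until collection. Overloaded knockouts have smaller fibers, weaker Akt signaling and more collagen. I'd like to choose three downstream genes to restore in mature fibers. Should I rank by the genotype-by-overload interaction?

Accepted answer: That contrast is fine, but these samples could send you after the wrong cell type. Overload activates satellite cells, whose descendants turn on HSA as they differentiate. With tamoxifen still around, they may have lost your factor before fusing. Poor fusion alone can remove over half the growth, weaken Akt signaling and increase fibrosis.

Before building rescue constructs, run a cohort injected only on days −18 to −14, with surgery on day 0. Verify the knockout in unoperated muscle. Incoming nuclei will carry intact alleles, so quantify the returning transcript inside fibers by in situ hybridization.

If the phenotype persists, rank targets from this cohort. If it vanishes with little re-expression, suspect progenitors. If it vanishes with substantial re-expression, the result is inconclusive, and a Pax7-CreERT2 comparison will help. Label your current dataset as deletion in fibers plus differentiating progenitors.

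Support for this effect is limited, and not every lab sees it. Check by sorting myogenic cells, including differentiating ones, 3–7 days after surgery under each schedule and testing for the deleted allele.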